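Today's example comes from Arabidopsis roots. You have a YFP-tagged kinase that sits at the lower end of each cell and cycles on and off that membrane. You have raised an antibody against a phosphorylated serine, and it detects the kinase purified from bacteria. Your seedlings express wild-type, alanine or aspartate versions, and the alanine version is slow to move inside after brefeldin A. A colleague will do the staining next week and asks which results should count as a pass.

Look at that sluggish alanine version. It hints that phosphate goes with leaving the membrane, so your brilliant YFP crescent may have nothing for the antibody to bind. The bacterial protein is no guide, because kinases can come out of bacteria already phosphorylated. Demand a stained crescent and you may throw away good slides.

So catch the protein inside. Stain wild type with and without brefeldin A, starting at 10 µM for 30 minutes, and score intensity and YFP overlap separately for membrane and interior. Treat your negatives too, meaning the alanine line and a knockout that also lacks relatives sharing the epitope.

Now, is aspartate another negative? Blot it beside wild-type, dephosphorylated and alanine protein. If only it and wild type bind well, try it as a positive. No phosphatase can erase aspartate, so it may light up the very membrane where wild type stays dark.

Pass the run when that mimic follows YFP, treated wild type gains internal staining, and treated negatives don't. This pattern rests on one antibody and overexpressed protein, so confirm it across your own runs.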